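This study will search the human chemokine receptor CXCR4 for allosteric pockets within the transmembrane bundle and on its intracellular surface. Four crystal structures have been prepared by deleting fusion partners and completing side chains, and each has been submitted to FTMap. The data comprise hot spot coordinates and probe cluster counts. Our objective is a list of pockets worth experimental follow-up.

Selection will depend on within-structure rank. A pocket will qualify if, in any structure, it contains FTMap hot spot 0, 1 or 2 or matches one of FTSite's three leading sites. Remaining pockets will be reranked after summing same-cavity hot spots within roughly 5 Å, and will qualify on reaching the top three. Because summing has limited support, these cases will be marked for inspection.

No minimum count will apply, since the 16-cluster threshold for soluble proteins would discard over a third of real interior GPCR allosteric sites. Qualifying pockets will be reported as unconfirmed candidates.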